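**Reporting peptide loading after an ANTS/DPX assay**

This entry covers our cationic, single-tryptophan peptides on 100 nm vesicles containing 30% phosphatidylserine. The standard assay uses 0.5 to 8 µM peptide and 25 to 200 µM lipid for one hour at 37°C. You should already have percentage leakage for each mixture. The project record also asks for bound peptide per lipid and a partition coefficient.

1. Repeat the incubations without dye. Even well-fitted leakage coefficients may exceed fluorescence values severalfold. Evidence is limited, so compare both.
2. Scan emission with 280 nm excitation, subtracting vesicle blanks to remove background.
3. Fit two log-normal bands, because binding shifts emission. Constrain the free band's position and width using peptide in buffer.
4. Multiply that reference's concentration by the sample/reference free-band amplitude ratio to obtain free peptide, F.
5. Report loading x = (total peptide − F)/lipid and coefficient K = x(55.3 M)/F for every mixture, since K can depend non-monotonically on both concentrations.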